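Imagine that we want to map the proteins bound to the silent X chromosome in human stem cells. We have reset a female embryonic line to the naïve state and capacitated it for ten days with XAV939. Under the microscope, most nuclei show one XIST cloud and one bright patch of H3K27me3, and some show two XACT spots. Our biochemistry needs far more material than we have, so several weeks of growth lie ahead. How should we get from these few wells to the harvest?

Those images arise because XIST RNA coats an X and recruits the machinery that deposits H3K27me3. During expansion, both marks can disappear and genes can reactivate. We call that erosion.

Your main decision is the medium, and you should choose E8. Continuing Wnt inhibition in XAF, which contains XAV939, Activin A and FGF2, sounds protective. Yet XIST can vanish within about seven weeks in XAF, while it generally persists over that period in E8. Nobody knows which ingredient matters.

So bank cells today, save RNA and coverslips, and switch. Follow XIST by quantitative PCR every few passages. At three weeks and at harvest, repeat the imaging and count nuclei that have lost both the cloud and the patch. Don't condemn a nucleus for two XACT spots, because a newly inactivated X can keep expressing XACT.

Harvest early, and go back to the bank if losses keep climbing, since E8 neither prevents erosion forever nor repairs it. The evidence is thin, so check your own line by splitting one batch between the media.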